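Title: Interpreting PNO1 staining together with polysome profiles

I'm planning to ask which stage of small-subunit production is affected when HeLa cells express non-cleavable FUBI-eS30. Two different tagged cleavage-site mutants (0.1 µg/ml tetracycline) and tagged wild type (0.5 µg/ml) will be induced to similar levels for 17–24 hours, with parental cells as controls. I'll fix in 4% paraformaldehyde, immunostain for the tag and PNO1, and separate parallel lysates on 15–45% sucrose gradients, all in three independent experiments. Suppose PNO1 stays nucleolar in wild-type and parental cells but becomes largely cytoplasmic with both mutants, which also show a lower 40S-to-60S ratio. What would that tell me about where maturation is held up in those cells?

PNO1 joins precursors in the nucleolus, leaves the nucleus with them and is released around the final 18S cleavage. It normally looks nucleolar because it returns quickly, so cytoplasmic accumulation suggests that export continues but release fails.

Your lines differ in tetracycline dose as well as cleavability. However, both doses are low, and wild type receives more while looking normal, so the drug cannot plausibly explain the mutant phenotype. Matched expression and two concordant mutants likewise argue against tag or overexpression effects.

The gradient ratio also needs some care, since the 60S peak isn't a fixed reference. Free 60S builds up when its partners are scarce, and stalled precursors sediment near mature 40S. These effects distort the size of the deficit, but a lower ratio still supports a shortage of small subunits.

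I would conclude that maturation is held up at a late cytoplasmic pre-40S stage, after export and at or before PNO1 release, with impaired PNO1 recycling. This doesn't identify the exact step FUBI obstructs or exclude secondary nuclear delays. Blotting your gradient fractions for PNO1 would confirm that it is particle-bound, and 18S-E accumulation would show that the final cleavage is delayed.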